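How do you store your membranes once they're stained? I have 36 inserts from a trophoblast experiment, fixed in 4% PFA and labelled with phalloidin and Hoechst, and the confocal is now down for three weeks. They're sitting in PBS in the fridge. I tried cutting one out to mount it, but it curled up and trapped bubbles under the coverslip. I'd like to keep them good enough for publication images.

I would mount them this week. Phalloidin gradually dissociates in PBS, so three weeks could cost you fine actin detail, whereas membranes in a curing antifade such as ProLong Gold generally keep well that long. Until then, keep them dark and submerged at 4 °C.

To stop curling and bubbles, practise this on your least important insert:

- Rinse briefly in water and blot the rim, keeping the membrane damp.
- Invert the insert and cut around the edge with a fresh number 11 scalpel. Leave a small tab, grip the edge with fine forceps, then finish the cut.
- Trim off any kinked rim. If it still curls, halve it.
- Lay it cells up on a small drop of mountant, add about 20 µl on top, and slowly lower a number 1.5 coverslip from one side without pressing.
- Cure flat in the dark for 24 hours at room temperature, seal the edges, and store at 4 °C.

Check the first slide on a widefield microscope before doing the rest. Bubbles at the edges won't matter.

If mounting remains troublesome, store the intact inserts in PBS with 0.02% sodium azide, sealed with Parafilm, and restain with phalloidin and Hoechst just before imaging. Treat all 36 alike so that they remain comparable.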